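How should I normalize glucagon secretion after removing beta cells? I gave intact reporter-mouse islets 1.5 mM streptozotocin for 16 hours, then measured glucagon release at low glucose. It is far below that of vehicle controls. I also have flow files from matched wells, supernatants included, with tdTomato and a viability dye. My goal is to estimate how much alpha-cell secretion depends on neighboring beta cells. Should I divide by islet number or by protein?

Best answer: Glucagon output reflects how many alpha cells survive and how much each releases. Despite streptozotocin's preference for beta cells, your exposure can kill nearly everything, and neither normalization fixes that.

Calculate living beta and living non-beta cells as percentages of all cells, dead included. Divide each by its vehicle percentage, assuming similar recovery. Before interpreting secretion, find a dose where the beta ratio falls and the non-beta ratio stays near one. Try 0.5, 1.0 and 1.5 mM. Expect selectivity near 1 mM, though that guidance comes from one laboratory.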